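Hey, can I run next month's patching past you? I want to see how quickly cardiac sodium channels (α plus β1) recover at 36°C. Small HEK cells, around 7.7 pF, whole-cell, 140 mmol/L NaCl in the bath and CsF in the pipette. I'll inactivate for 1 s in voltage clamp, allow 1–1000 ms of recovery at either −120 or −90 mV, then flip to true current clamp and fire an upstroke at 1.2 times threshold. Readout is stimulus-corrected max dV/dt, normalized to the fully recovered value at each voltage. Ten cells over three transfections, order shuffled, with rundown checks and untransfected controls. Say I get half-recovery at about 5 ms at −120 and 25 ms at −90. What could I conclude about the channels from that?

The main thing to weigh is whether max dV/dt tracks channel availability when voltage is free to move. In a 7.7 pF cell, a plausible 4 nA of sodium current gives roughly 500 V/s. With caesium inside, competing currents are probably tens to a couple of hundred picoamps, so almost all the sodium current charges the membrane, and there is no neighbouring tissue to load it.

Some curvature is possible, because a faster upstroke leaves less time for channels to open before the driving force falls. At 36°C, though, activation takes roughly tens of microseconds to a tenth of a millisecond, against a few tenths for the upstroke, so it largely keeps pace. Even if half-maximal dV/dt corresponded to 40% availability, an exponential half-time would be underestimated by only about a quarter, and similarly at both voltages. That cannot create a fivefold difference.

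Channels also keep gating during the climb to threshold. A latency of a millisecond or two could modestly shift the 5 ms figure, but recovery slows as the cell depolarizes, and it would take a far larger effect to close a 20 ms gap. Keep the stimulus brief and note the latency.

You could conclude that recovery from inactivation is strongly voltage dependent, about five times faster at −120 than at −90 mV, with half-times of approximately 5 and 25 ms under your conditions. Each describes the approach to that voltage's own steady-state availability, which may be lower at −90 mV. Report them as half-times after a 1 s depolarization, since that pulse can recruit slower inactivated states as well as fast inactivation.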